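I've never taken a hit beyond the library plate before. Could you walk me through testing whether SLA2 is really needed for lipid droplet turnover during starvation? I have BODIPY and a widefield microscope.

Start by remaking the mutant, because sla2Δ is sick and library copies can carry suppressors. Dissect a heterozygous diploid at 25°C and compare three mutant spores with wild-type sisters, atg1Δ and a mutant carrying SLA2 on a centromeric plasmid. Spot them beside the library strain at 25 and 37°C. If only the fresh mutants are temperature sensitive, suspect suppression and expect poorer survival than in your screen.

Grow them at 25°C in synthetic medium to an OD600 of 0.5, wash twice and use your screen's starvation medium. Sample at 0, 4, 8 and 24 hours, adding later points if wild type hasn't lost droplets. Nitrogen starvation initially builds droplets, so glucose restriction (0.4% for one to three days) may show consumption better.

Stain with 1 µg/mL BODIPY 493/503 for 10 minutes, adding 2 µg/mL propidium iodide to exclude dead cells. This matters because endocytic mutants can die during starvation, mimicking blocked turnover. Choose time points with about 90% survival. If the mutants die before wild type loses droplets, try depleting Sla2 with an auxin-inducible degron just before starvation, keeping the assay short and rechecking survival.

Focus in brightfield to limit bleaching, then take z-stacks at 0.4 µm steps with fixed exposures, red channel first. Measure droplet number and total intensity in 100 live cells per sample on three separate days, comparing each strain with its own starting value.

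SLA2 is needed if living mutants retain droplets that wild type loses and the plasmid restores the loss. To attribute that to lipophagy, follow up with an Erg6-GFP cleavage blot, since BODIPY also reflects synthesis and lipolysis.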